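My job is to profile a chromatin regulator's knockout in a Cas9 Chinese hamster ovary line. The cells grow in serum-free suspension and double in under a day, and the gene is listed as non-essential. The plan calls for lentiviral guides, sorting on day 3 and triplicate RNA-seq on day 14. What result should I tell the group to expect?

I notice that we set something off and then look only once, much later. Anything that gets cleared or corrected in between will seem never to have occurred. In worm embryos, a replication enzyme that assembles but stays inactive can be gone by mitosis, perhaps through instability, so late imaging wrongly suggests that it was never built.

What could disappear here is the knockout's signature, if functional cells take over or the null cells adapt. So I suspect we may get few changes, and wrongly write the regulator off.

Sorted pools of mouse progenitors can respond strongly on days 3–5 and show nothing by about day 7, even for a non-essential gene. Results from other labs vary, and I can't assume that hamster cells match. I'll make day 4 the provisional harvest and pilot days 2, 3, 5, 7 and 14, with matched controls. I'll measure the protein each time, since a stable one would delay the window. Until those samples are in, I'll treat a flat day 14 profile as inconclusive.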